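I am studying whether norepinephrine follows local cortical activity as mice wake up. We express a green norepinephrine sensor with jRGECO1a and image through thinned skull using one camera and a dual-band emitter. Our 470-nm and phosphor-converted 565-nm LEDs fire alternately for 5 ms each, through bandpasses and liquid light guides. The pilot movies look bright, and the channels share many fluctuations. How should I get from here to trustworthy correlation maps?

The usual approach is to subtract a little red from the green frames, but it assumes that the red frames contain only jRGECO1a fluorescence. Your 565-nm LED also produces violet light near 425 nm, which a bandpass may let through. The norepinephrine sensor then glows during red frames, and your dual-band emitter passes that glow. This can shrink red ΔF/F and introduce shared sensor and blood-related fluctuations that subtraction from green will not fix.

Start with the optics, which matter most. Check both LEDs' full spectra against their filters' transmission outside the passband, remembering that direct light guides offer no dichroic as a backup. Unless violet blocking is verified, mount a 450-nm longpass on the 565-nm source. Nobody can tell you the leak's size in advance, so take red frames of a green-only specimen with and without that filter. If brightness falls by more than its normal transmission loss, redo your pilots.

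Next, calibrate with each purified protein and a buffer blank over a range of powers and exposures. Energy is E = power × exposure, and the illumination ratio is R = E(off-peak)/E(on-peak), which for red protein is E470/E565. For each protein and R, regress blank-subtracted off-peak fluorescence on on-peak fluorescence. The slope at your settings is C. Green into red should now be slight, while red into green will probably remain at several percent because blue light excites jRGECO1a itself.

With clean red frames, calculate F470(corrected) = F470 − C(red) × F565, and only then ΔF/F. This costs noise and neglects hemoglobin absorption, so skip it if your green signal dwarfs the contamination.

Finally, vary C and watch for a negative notch in the cross-correlation at zero lag, which suggests overcorrection. Real coupling may exist, so zero correlation is not the target. Use a ligand-insensitive green sensor to check any map you doubt.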